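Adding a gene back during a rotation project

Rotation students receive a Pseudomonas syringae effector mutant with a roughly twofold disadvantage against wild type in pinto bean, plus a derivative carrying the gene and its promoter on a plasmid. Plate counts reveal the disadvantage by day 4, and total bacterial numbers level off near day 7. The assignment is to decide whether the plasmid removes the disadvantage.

Day 4 falls during rapid growth, when plasmid rescue may still be invisible.

1. Harvest on days 4, 7 and 14, designating day 14 as decisive beforehand, because rescue may emerge only deep into the plateau.

2. Sample each strain's 1:1 competition with wild type every time, because rescue counts only while the mutant still lags.

3. Divide leaf test/wild-type ratios by inoculum ratios and compare logs. Significant improvement over the mutant indicates rescue.

4. Inspect the whole time course before declaring failure, since this timing is known for few genes.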